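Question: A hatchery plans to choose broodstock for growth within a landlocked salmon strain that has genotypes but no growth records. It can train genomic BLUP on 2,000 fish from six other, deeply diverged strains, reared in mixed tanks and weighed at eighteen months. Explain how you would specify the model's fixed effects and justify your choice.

Model answer: The model has to work beyond the groups from which it learns. In any such transfer, adjusting for group membership has possible costs. Separate group means remove comparisons that might be informative, and freely fitted trends can give large errors outside the range that determined them.

For these fish, the means would be a strain factor and the trends would be slopes on marker principal components. Either might disturb the order of the landlocked candidates, reducing the response to selection. In a strongly structured grass, factors usually bring a modest loss and components an occasional severe one, probably by these routes. Evidence from other laboratories is mixed, and the effect in salmon must be tested.

I would adjust weights for tank and sex while retaining genetic differences among strains. I would then fit y = μ + u + e, where the intercept μ is the only fixed effect and the genetic values u follow a genomic relationship matrix covering all seven strains. Candidates would be ranked on predicted u.

To justify this, I would exclude each recorded strain in turn and compare specifications by their accuracy within it, because random cross-validation can mask the penalty. After inspecting mean and worst-case performance, I would add structure terms only if they helped consistently.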